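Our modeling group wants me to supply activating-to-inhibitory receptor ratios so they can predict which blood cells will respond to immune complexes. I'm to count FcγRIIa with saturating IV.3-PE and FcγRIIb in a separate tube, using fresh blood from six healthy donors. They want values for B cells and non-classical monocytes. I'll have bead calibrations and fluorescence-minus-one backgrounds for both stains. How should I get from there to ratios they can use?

My numerator is the weak point. Saturating IV.3 picks up FcγRIIb on B cells, so the inhibitory receptor could be counted on both sides of the ratio, making cells look too easy to activate. Background subtraction won't repair that. I'll pre-treat the FcγRIIa tubes with 10 µg/mL unlabeled 2B6 N297Q and leave IV.3 saturating. The FcγRIIb tubes get no unlabeled 2B6, which would mask their target. Labs disagree on this effect, so I'll compare blocked and unblocked IV.3 staining in both populations. The modelers will get blocked FcγRIIa counts divided by FcγRIIb counts.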